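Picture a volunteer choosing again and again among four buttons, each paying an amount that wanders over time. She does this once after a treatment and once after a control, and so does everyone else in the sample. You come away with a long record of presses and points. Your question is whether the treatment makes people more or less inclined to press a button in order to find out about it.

Remember that habits outlast one press. Control only for the last choice, and older habits masquerade as caution about unfamiliar buttons. A treatment that loosens them can then disguise lost exploration.

So give each button a fading memory. Start at zero, shrink all memories by the factor one minus alpha after each press, and add alpha to the pressed button's. Put that, weighted, into your softmax beside value and an exploration bonus. Let treatment shift its weight and alpha, plus exploration and inverse temperature.

For the bonus, try counting distinct other buttons pressed since this one. That can rival Kalman uncertainty, but cross-validate to see.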